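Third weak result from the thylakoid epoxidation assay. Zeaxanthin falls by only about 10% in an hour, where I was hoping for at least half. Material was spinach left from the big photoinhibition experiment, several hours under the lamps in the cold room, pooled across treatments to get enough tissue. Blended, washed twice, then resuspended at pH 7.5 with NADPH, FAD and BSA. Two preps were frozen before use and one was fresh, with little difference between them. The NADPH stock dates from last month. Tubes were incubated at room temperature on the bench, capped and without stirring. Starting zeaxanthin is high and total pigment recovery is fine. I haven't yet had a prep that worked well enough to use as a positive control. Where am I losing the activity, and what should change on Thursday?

You most likely lost the activity before blending. Hours of strong light in the cold can inactivate and degrade zeaxanthin epoxidase, and pooling may have added tissue treated with inhibitors, so check what those leaves were fed. Streptomycin can worsen that loss, apparently indirectly within the leaf, so washing it out is unlikely to restore activity. High zeaxanthin and good pigment recovery say nothing about enzyme health. The equally weak fresh prep makes freezing an unlikely main cause.

On Thursday, start with fresh, untreated spinach. Load it with zeaxanthin using 15 to 20 minutes at about 500 to 800 µmol photons per square metre per second at room temperature, checking that dark-adapted Fv/Fm stays near its starting value. Keep some discs in dim light for an hour or two to confirm that the tissue can clear zeaxanthin. Isolate from the rest immediately, working cold, blending briefly and washing only once, since the epoxidase is loosely membrane associated and washing is my second suspect.

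Next come NADPH and oxygen. Make NADPH that morning, as a month-old solution may have deteriorated. A 0.1 mM dilution should read about 0.62 at 340 nm in a 1 cm cell. Reasonable starting conditions are 0.5 mM NADPH, 1 µM FAD, 0.3 mg/mL BSA and about 50 µg chlorophyll per mL, in buffered 0.3 to 0.4 M sorbitol at pH 7.5. Shake shallow volumes gently in open tubes at 25°C in very dim light, sampling at 0, 15, 30, 60 and 120 minutes. Watch for antheraxanthin and violaxanthin appearing, which is more convincing than a small fall in zeaxanthin.

Run the new prep, an old prep, a mixture of both and a control without NADPH. If only the old prep is inactive, blame the material, and if it also suppresses the new one, suspect carryover of an inhibitor other than streptomycin. If the old prep revives, the problem was NADPH or aeration. If the discs clear zeaxanthin but no prep does, try unwashed thylakoids, add back concentrated stromal extract, or fall back on intact chloroplasts or leaf discs.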